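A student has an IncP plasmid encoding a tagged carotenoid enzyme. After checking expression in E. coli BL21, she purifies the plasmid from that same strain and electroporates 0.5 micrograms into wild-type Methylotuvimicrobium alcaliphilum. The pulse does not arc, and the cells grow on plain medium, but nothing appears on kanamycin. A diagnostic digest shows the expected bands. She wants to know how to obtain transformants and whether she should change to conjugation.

**Question 1. What should she change first, and why?**

She should change the E. coli host. BL21 has Dam methylation but naturally lacks Dcm, and plasmid without Dcm marks can fail completely in M. alcaliphilum. Methylation may protect sites the recipient would cut, although this is unproven. No pulse setting supplies the missing marks. She should transform a Dam⁺ Dcm⁺ host such as TOP10 or DH10B and purify the plasmid afresh. JM110 and INV110 lack both marks and are also unsuitable.

The supporting evidence is limited, and the warning about BL21 is inferred from its genotype. She can check it by pulsing equal amounts of the old and new preparations. She should not assume that other methanotrophs share this preference.

**Question 2. How should she run and assess the next attempt?**

She should divide one batch of cells among her remade construct, a known replicating vector from the same host, and a no-DNA control. If only the known vector works, the construct or its preparation is suspect.

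Keeping the DNA source fixed, she should then compare wash buffers, voltages and recovery times over about three trials. Overnight antibiotic-free recovery is a starting guess to test against shorter and longer periods. Efficiency equals colonies / (micrograms of DNA × fraction plated), so with 0.5 micrograms and one fifth plated, she divides her count by 0.1. She should confirm transformants by PCR.

**Question 3. If yields stay low, will conjugation solve the problem?**

It may not, and it takes four to five weeks. The wild type carries a native plasmid that appears to compete with IncP vectors even when they arrive by mating. She should consider a recipient cured of that plasmid. Curing can improve conjugation by roughly two orders of magnitude, but a gain in electroporation is only inferred, so she should compare cured and wild-type cells using the same DNA.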